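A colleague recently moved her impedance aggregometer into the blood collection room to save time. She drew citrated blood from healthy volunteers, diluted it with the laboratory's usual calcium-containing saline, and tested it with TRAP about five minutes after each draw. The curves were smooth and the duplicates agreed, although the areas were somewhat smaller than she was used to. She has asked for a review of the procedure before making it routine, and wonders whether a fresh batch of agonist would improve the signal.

The five-minute interval is what stands out, because her diluent suits rested blood. Citrate binds calcium, and adding some back does raise aggregation after half an hour. In very fresh blood, however, the TRAP response with calcium is depressed by about 30%, whereas plain saline already gives its full response and appears to come out ahead. Good duplicates cannot reveal this, since both share the same delay.

Before replacing the agonist, she should settle her timing. If she needs immediate results, she should dilute the blood with an equal volume of warm 154 mM NaCl without calcium. If she can wait, the better routine is to test at 30 to 120 minutes with 3 mM CaCl₂ in that saline. Any ADP tests should wait 30 minutes with either diluent.

The evidence for the reversal is limited and its mechanism is unknown. She can check it by splitting blood from several volunteers, running both diluents at five and 30 minutes, and calculating the mean paired difference with its confidence interval at each time. Her old cutoffs will need validating for any new conditions.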